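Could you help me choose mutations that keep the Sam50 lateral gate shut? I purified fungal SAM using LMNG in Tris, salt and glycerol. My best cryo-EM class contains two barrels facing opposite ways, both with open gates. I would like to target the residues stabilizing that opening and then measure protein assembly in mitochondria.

Such particles arise when detergent frees SAM complexes to pair through their barrel edges, so your mutations could target an artificial interface. First, repurify with 200 mM arginine from solubilization through affinity elution, dropping it for size exclusion. Check monomer enrichment against your old preparation by blue-native PAGE, since conversion is usually incomplete. If enrichment is poor, screen additives for thermal stability and reduced aggregation, then test hits during extraction using the same gel. Choose your mutations after reconstructing single complexes and reassessing their gates.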